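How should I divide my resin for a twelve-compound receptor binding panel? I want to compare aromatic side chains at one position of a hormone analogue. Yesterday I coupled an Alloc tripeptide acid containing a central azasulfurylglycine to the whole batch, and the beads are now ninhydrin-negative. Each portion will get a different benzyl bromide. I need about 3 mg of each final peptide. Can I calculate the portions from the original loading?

Cleave a sample for LC-MS before dividing anything. Most chains may lack the position you want to vary, because your fragment can break during activation, attaching just its Alloc-bearing residue. Ninhydrin cannot distinguish this product, whose mass is short by 94 Da plus the fragment's C-terminal residue.

If it dominates, restart on fresh peptide resin. Put Fmoc on the sulfonyl-bound hydrazide nitrogen of your Alloc tripeptide tert-butyl ester using Fmoc-OSu and carbonate. Follow with TFA ester cleavage, DIC/HOBt coupling, acetic anhydride capping and piperidine deprotection. Then portion out the verified resin for alkylation.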